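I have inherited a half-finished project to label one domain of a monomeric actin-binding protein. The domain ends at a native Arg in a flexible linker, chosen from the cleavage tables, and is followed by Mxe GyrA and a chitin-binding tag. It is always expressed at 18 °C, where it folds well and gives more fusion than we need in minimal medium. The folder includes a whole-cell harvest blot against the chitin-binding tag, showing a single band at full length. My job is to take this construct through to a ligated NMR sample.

I will keep the Arg construct and its 18 °C expression, and go straight to making thioester.

The reason I might have redesigned it is hydrolysis during growth. Arg, Lys and Gln ahead of this intein can cost nearly half the fusion at 25–37 °C, which is why I would try Gly first in a new linker construct. But these cultures are induced in the cold, which suppresses that reaction, and the blot settles the matter. Cleaved intein would still carry the tag and appear as a second, smaller band, and there is none. Cooling often costs expression, but we already have more than enough. Changing the residue would only add cloning and a mutation.

First, I will take an unlabeled batch and bind it to chitin in buffer without thiols. After washing, I will leave the resin at room temperature for 12 hours or longer in 200 mM MESNA, strongly buffered with HEPES at pH 7.4. A sample of beads will show whether fusion remains, and the eluted domain should weigh 124 Da more than its free acid.

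Second, I will prepare the unlabeled partner, using a protease to uncover its cysteine, and verify its mass.

Third, I will mix the two on a small scale, aiming for 1 mM if they stay dissolved, and follow the reaction by gel. An intact precursor does not guarantee good ligation, so this comes before spending on isotope. I can recover unreacted material and ligate it again. Only if conversion remains poor would I consider another junction or split-intein trans-splicing.

Fourth, I will grow the labeled batch under the same conditions. Junction behavior is inconsistent from one lab to another, so I will run the routine thiol-free harvest gel on my own culture too.

Finally, I will purify the joined protein and confirm that it still binds actin with the new cysteine in its linker.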